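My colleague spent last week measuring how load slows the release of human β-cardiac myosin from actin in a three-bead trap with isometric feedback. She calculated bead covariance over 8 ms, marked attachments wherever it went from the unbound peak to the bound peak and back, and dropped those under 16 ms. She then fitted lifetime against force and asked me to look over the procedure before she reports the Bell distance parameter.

Feedback was engaged, so covariance may briefly reach the unbound peak while myosin is still attached. Even her peak-to-peak rule can therefore split events, inflating rates and shrinking the distance parameter. Dropping short fragments cannot restore the lifetimes.

She should return to the unfiltered candidates and merge neighbors wherever the gap is under 16 ms, twice her window, and force on the bead in the steered trap never returns to baseline. Requiring both protects real rapid rebindings. Only then should she filter, measure forces and refit, comparing several gap limits because this one is a working rule.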